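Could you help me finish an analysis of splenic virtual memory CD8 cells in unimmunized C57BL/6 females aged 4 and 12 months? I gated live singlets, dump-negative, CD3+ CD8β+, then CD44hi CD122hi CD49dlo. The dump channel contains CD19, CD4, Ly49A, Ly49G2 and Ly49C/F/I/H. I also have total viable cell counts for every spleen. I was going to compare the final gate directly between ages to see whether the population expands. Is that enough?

Yes, go ahead with the direct comparison. Age comparisons with this gate go wrong when Ly49+ regulatory CD8 cells remain inside it, because they peak near the age of your older group and inflate the apparent expansion. Your dump channel already removes cells bearing those Ly49 receptors. The final gate therefore contains the Ly49− population you want, and no further correction is needed.

Check that the dump stain worked by looking for a clear positive population among the CD3− cells and for dump-positive CD44hi CD8 cells before exclusion. Apply consistent boundaries to both ages. For each mouse, express the final gate as a percentage of CD8 T cells, stating that the denominator is dump-negative. Then divide final-gate events by all live singlet events and multiply by the viable spleen count. Compare these totals with the mouse as the unit, and give a confidence interval.

Reports on the regulatory cells' age pattern are mixed, so inspect your excluded CD8 events before mentioning it. Your own comparison stands either way.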